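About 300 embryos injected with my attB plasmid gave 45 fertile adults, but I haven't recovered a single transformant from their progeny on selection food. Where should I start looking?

Suspect the selection first, since 45 fertile adults would normally give several phiC31 transformants. Move any surviving injected flies onto plain food now to save their progeny.

- The drug may be killing carriers. Confirm that it matches your cassette, then titrate with nontransgenic flies and heterozygotes carrying that cassette. Use the lowest dose that kills all nontransgenics. If Hsp70 drives resistance, uninduced expression may be too low, especially for hygromycin, so also try 37°C for 30 minutes on days 1, 3, 5 and 7 after crossing.
- The injected stock may lack integrase or attP. Check both by PCR.
- The plasmid may be faulty or dirty. Sequence it, checking attB and the resistance cassette, and make a fresh endotoxin-free prep.

To distinguish these, screen unselected progeny by visible marker or pooled junction PCR. Positives implicate selection, while negatives point to integration. If there are none, reinject at about 200 to 400 ng/µl alongside a proven attB plasmid.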